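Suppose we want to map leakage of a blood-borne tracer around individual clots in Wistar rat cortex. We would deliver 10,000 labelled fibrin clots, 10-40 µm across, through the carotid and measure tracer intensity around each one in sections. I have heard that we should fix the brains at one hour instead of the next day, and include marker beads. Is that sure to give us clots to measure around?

It is likely, but the one-hour evidence is thin. The recipe follows from how a count arises:

Visible clots = clots delivered × fraction still detectable.

By a day, that fraction is effectively zero, so even perfect delivery leaves nothing to measure around. Polystyrene beads stay visible, so they report delivery separately. Add the fewest differently coloured beads you can reliably find, and include bead-only controls, since beads can open the barrier themselves. Examine a few rats at one hour. If beads are missing, fix the injection. If only clots are missing, check the label and sample sooner. If both appear, map leakage then.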